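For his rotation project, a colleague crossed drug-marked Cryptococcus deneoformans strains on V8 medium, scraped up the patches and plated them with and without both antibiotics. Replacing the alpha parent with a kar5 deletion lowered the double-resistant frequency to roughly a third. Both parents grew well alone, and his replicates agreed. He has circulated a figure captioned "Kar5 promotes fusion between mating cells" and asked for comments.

The species matters here, because C. deneoformans often fuses its nuclei soon after its cells join. Kar5 acts in nuclear fusion, and a colony appears only if the joined cells go on to grow. A drop of this size is therefore expected even with normal cell fusion. Neither the ability to make dikaryons nor the wild-type partner guarantees recovery.

The caption needs a measurement that does not depend on growth. He should repeat the crosses, adding one between two mutants, with one partner fluorescently labeled. At 24 hours, he should examine about 100 pairs connected by conjugation tubes and record the share with signal on both sides. Dividing by the wild-type share gives F. His colony frequency relative to wild type is R.

Only a low F would support his claim. If F is near one, the caption should say that Kar5 promotes recovery of fusion products, with R/F estimating relative outgrowth provided pairing is equally frequent. He would need to track individual products before claiming that they arrest or die.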